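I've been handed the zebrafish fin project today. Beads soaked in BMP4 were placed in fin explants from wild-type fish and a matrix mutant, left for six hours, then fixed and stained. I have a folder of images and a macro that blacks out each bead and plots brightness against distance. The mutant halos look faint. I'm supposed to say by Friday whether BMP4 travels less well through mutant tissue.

That macro hides something I need. Mutant tissue might deplete its bead, leaving a faint halo even after good early spread. I'll measure a thin band just inside each bead's edge, using matching, unsaturated exposures, and subtract blank-bead background. I'll also request one- and two-hour explants and compare gradients where bead signals still match. Dividing by final bead brightness won't do, since earlier output also built the halo. Depletion isn't established in fins, so I have to look. If depleted endpoints are all I have on Friday, I'll say that source and tissue effects can't be separated.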